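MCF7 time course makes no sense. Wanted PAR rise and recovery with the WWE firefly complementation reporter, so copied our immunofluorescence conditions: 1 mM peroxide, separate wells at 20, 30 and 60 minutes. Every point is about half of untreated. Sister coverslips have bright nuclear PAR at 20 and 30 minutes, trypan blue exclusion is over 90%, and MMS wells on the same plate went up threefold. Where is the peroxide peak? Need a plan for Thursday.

The peak is most likely there, but 1 mM peroxide is stopping the reporter from showing it. These reporters have a narrow window, roughly 12.5 to 50 µM at 30 minutes, and higher doses suppress the light. The limit may differ in MCF7, and the cause is uncertain. Firefly luciferase needs ATP, which 1 mM can drain through PARP1 hyperactivation and inhibition of glycolysis. It may also oxidize the enzyme. Cells in that state can still exclude trypan blue. You probably missed the earliest rise too, often at 5 to 15 minutes, but timing alone can't explain low light while the coverslips are bright. The MMS response shows that the sensor works.

On Thursday, lower the dose and follow the same wells continuously. Use cells at 70 to 80% confluence in HEPES-buffered medium without pyruvate, which consumes peroxide. Add your usual luciferin and read at 37 °C until the baseline settles, usually 15 to 20 minutes. Then add freshly diluted peroxide from 10x stocks to give 0, 3, 6, 12.5, 25, 50, 100, 200 and 1,000 µM in triplicate. Read immediately and every one to two minutes for 60 to 90 minutes. Normalize each well to its baseline, then to vehicle at the same time.

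Include MMS again, and duplicate the peroxide series with an hour of 1 µM olaparib pretreatment, which should abolish a real rise. On a sister plate, measure ATP at 10, 30 and 60 minutes, removing the peroxide medium first. Low ATP at 1 mM supports depletion, while normal ATP points toward damage to the reporter. If you have a matched nonbinding reporter (R163A for RNF146 WWE), run it at every dose. A rising sensor with a flat mutant indicates PAR, while a fall in both indicates interference. Cells expressing intact firefly luciferase are a useful fallback.

Choose the lowest dose that gives a clear, olaparib-sensitive rise while ATP or the control line stays steady, probably 25 to 50 µM. Otherwise, fading light could pass for PAR recovery. Fix coverslips at 5, 15, 30 and 60 minutes at a couple of middle doses to confirm the curve, though antibodies may miss small rises that the reporter detects.

If no dose gives a clean window, use an MMS pulse and washout for the reporter. If you specifically need 1 mM peroxide, measure that time course by immunofluorescence or PAR blot.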